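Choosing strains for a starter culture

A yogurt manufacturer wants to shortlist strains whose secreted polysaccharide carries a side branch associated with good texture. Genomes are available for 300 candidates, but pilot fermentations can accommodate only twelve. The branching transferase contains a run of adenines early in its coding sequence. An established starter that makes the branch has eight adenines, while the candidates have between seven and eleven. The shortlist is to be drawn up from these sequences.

Fill the shortlist from strains matching the proven allele, and hold other in-frame lengths back until they have been tested. For a tract of n bases, calculate d = n − 8. Predict activity when d is zero and the gene is otherwise unchanged. Predict inactivity for seven, nine and ten, where d is not divisible by three. Record eleven, where d equals three, as unresolved.

A filter for complete open reading frames would pass the eleven-base strains. Their enzyme nevertheless contains an additional amino acid, and a change that small can eliminate a transferase's product. Scarce pilot runs could thus go to strains unable to make the branch. How commonly this happens is unknown, because the evidence rests on one enzyme, so these candidates should not be discarded either.

To qualify them, analyse polysaccharide from several independent eleven-base strains alongside the established starter and a frameshifted strain. Confirm the tract length in the cultures used, and check that the backbone polymer is being made. Admit the length if the branch appears consistently, and reject it if the branch is consistently undetectable.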